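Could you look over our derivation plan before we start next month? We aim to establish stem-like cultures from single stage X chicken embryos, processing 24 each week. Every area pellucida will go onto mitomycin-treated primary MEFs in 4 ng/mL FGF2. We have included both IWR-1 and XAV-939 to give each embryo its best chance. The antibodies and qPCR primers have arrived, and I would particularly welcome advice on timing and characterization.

The words "primary MEFs" are what catch my eye. Your medium is right, but on those cells it will probably deliver just two or three cultures a week, and pairing the inhibitors does not overcome that. The same medium over STO mouse fibroblasts should work for most of your embryos. Nobody has established why, and the evidence is narrow, so divide your first week's embryos between the two feeders.

Prepare STO with a two-hour exposure to 10 µg/mL mitomycin C, wash it, and bank enough for passaging too. Lay it down on 0.1% gelatin one day before seeding. Keep your FGF2 dose, feed every day, and make the first Accutase transfer to fresh STO at 48–72 hours.

Report efficiency as colony-producing embryos over total embryos plated. Characterize immediately, because maintenance is short-lived. Use SSEA-1 staining, embryoid bodies assessed for three germ layers, and qPCR for POUV, SOX2 and NANOG, expecting lower expression than in fresh blastoderm. None of these assays demonstrates germline competence.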